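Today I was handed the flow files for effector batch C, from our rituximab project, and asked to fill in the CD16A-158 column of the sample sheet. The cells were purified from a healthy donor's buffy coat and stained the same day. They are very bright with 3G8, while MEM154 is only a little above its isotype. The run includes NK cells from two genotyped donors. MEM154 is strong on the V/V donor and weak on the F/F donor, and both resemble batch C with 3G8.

MEM154 can only distinguish V from F when the cells carry enough receptor for V to give a strong signal, or so the evidence suggests. That is why I would distrust a weak result on an NK-92 transfectant. Those lines can express V, look clearly positive with 3G8 and still barely stain with MEM154, probably because they have far less CD16A than blood NK cells. Donor controls would not cover that gap, and I would need the sequence.

Batch C, though, came straight from a buffy coat. These are primary NK cells, with 3G8 staining as bright as that of the references. The V/V donor therefore shows me what V looks like on comparable cells, and I can use the ordinary reading.

I'll gate on live NK cells, divide each antibody's geometric mean fluorescence by its isotype value, and compare the three samples. Batch C's weak MEM154 places it with the F/F donor. I'm entering "158F/F by flow phenotype," and I see no reason to hold the assay for sequencing.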